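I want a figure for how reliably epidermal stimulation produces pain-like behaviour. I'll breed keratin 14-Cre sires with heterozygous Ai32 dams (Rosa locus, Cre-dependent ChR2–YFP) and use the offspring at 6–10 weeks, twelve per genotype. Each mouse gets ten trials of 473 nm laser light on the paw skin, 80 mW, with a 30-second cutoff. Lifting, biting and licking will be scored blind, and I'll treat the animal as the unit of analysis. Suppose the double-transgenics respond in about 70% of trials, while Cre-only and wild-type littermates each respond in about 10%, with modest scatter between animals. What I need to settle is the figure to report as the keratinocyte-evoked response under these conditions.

The subtraction works if the controls experience everything except keratinocyte activation. An 80 mW beam can warm skin and is visible to the mouse, but littermates share those cues, and their 10% captures them along with spontaneous movement. Extra absorption by ChR2–YFP should add negligible heat.

Your controls do lack channelrhodopsin, so any expression in sensory endings would not cancel. To explain this gap, though, it would have to drive nociceptors in most double-transgenics. Keratin 14-Cre targets the epidermal lineage, whereas sensory neurons come from neural crest. Passing Cre through the sire avoids the oocyte activity that can cause body-wide recombination, and Cre-independent leak from Ai32 is unlikely to be strong enough. Ai32-only littermates could confirm that cheaply.

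Background and evoked responses can also coincide in one trial. Treating them as independent gives (70 − 10)/(100 − 10), or about 67% of otherwise silent trials, which is a modest change that requires an extra assumption.

I would report a keratinocyte-evoked increase of about 60 percentage points, 70% versus 10%, with a confidence interval calculated across animals. State that it applies to 473 nm light at 80 mW with a 30-second cutoff, and give the spot size.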